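"The knockdown did nothing" is the tempting verdict when heavily stressed prostate cancer cells, treated with an androgen receptor blocker, form RNA-protein granules on time despite losing the receptor. Mild stress reveals a delay, which heavy stress probably overrides. Remember that equal outputs under excess drive need not mean equal underlying activity.

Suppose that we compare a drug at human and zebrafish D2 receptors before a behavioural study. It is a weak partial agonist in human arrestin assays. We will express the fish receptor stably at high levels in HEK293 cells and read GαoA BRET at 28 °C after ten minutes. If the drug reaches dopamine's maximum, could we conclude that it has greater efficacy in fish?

Match the parts first.

| Role | Granules | Fish receptor |
|---|---|---|
| Excess drive | Heavy stress | Many receptors, efficient coupling |
| Hidden weakness | Slower assembly | Low efficacy |
| Doubtful verdict | Receptor irrelevant | Full agonist in fish |

The apparent species difference could come entirely from the assays. Unlike the stress, however, the excess here is built into the system, so it is the readout that needs changing.

D2 GαoA BRET can carry very weak agonists, even one reported inactive in cAMP assays, to full height. Results vary among labs, and for the fish receptor this remains a suspicion. Check by running both receptors at matched expression, temperature and read time, including aripiprazole. If the human receptor also gives full curves, the fish plateau establishes no difference. Compare efficacy by Gαi1 activation or arrestin recruitment, and assess bias at each receptor by comparing operational-model log(τ/KA) values between pathways, after subtracting dopamine's.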